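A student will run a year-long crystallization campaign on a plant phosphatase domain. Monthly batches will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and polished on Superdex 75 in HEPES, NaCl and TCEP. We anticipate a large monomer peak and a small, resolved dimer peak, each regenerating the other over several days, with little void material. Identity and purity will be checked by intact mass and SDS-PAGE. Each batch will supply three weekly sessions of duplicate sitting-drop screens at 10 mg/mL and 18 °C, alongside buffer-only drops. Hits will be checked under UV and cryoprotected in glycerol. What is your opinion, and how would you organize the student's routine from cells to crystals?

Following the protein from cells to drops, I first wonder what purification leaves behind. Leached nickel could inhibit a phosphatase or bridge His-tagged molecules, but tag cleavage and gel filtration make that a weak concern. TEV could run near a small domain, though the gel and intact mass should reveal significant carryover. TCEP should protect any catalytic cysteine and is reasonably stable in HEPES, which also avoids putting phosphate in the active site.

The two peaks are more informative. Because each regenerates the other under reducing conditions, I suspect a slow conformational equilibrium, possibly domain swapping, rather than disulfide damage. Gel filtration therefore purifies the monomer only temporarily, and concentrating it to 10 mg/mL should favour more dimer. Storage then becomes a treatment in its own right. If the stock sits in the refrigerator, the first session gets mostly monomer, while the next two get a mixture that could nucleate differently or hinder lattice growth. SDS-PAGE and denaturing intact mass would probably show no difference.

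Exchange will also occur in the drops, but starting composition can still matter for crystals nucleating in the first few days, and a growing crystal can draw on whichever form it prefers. But which form should I start from? A crystal can only draw on its preferred form once it has nucleated, and that may require a fairly pure supply. The dimer has a different shape and different packing surfaces, so it could be the only species that crystallizes. Its small peak says nothing about that, and a year spent on monomer could miss it. Nor need it stay scarce: with exchange taking days, the first column may catch the protein well short of equilibrium.

I would keep the purification and the checks for salt crystals, with two changes. First, hold about half of each cleaved batch at several mg/mL and 4 °C for roughly three days before Superdex, following the dimer fraction and void peak on the first batch. Second, pool monomer and dimer separately, concentrate and flash-freeze single-use aliquots immediately, and confirm that thawing preserves each profile. Every weekly session then gives both freshly thawed species identical screens.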